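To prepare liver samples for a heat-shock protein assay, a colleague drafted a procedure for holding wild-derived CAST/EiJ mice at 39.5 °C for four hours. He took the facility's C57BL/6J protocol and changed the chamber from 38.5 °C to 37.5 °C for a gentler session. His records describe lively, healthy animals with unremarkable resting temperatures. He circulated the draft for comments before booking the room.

Borrowing a working setting and taking off a degree is common, but that margin is much smaller than strain differences can be. C58/J needs only 33.5 °C to sustain the body temperature that C57BL/6J reaches at 38.5 °C, where C58/J rises above 40 °C. It is also the cooler strain at rest, so his baseline records cannot justify the draft. CAST/EiJ needs its own setting, approached from well below.

He should agree these precautionary steps with the veterinarian:

1. Fit two or three mice with transponders and allow at least three days for recovery.
2. Begin around 33.5 °C, with humidity near 30%.
3. Take readings at five-minute intervals until they settle, and no more than twenty minutes apart thereafter.
4. Go up by 0.5–1 °C only when temperatures have flattened below target. Come down if the warmest animal nears 40 °C.
5. Take out and cool any mouse at 40.5 °C or in distress.
6. Adopt the setting once every individual remains at 39.5 ± 0.5 °C throughout the session, and report it with the assay results.

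All mice, including unheated controls, should receive 0.5 ml of saline at the start and after two and four hours. Animals that recover before sampling should spend twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature, because sudden cooling risks rebound hypothermia. Any behavioural observations should wait until temperature and grooming are back to normal.

The reference settings rest on one laboratory's work in young adult males and do not establish what CAST/EiJ requires. They also reflect subcutaneous readings, which may differ from liver temperature. He should repeat the check if he changes chamber, humidity, sex or age.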